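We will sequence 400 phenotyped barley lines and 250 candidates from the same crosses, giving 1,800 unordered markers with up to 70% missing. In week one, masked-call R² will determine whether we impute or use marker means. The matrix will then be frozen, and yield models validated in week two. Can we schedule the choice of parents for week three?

Candidates too distant from the training set are a common worry, but these come from the same crosses.

The timetable does, however, fix a method by its piecewise accuracy before testing its combined output. Inputs that each reveal almost nothing can jointly reveal a good deal, so an early screen of this sort can eliminate the best option. Here, imputed calls probably convey kinship collectively, which means would dilute. Freezing a mean-filled matrix could yield a poorer parent list, and week two would have no alternative to expose the loss.

Near-zero median R² is no ground for rejecting imputation, whose benefit to prediction tends to peak when missingness is heavy and recovery poorest. Commit to week three only if the following fit before it.

1. Impute all 650 lines together without phenotypes. Starting from means, fit 100 regression trees per marker by random forest, from least to most missing.
2. After each pass, calculate sum((new − old)²)/sum(new²). At its first rise, keep the previous matrix. Otherwise stop at ten passes.
3. Cross-validate yield prediction against mean filling on identical, repeated folds.
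4. Freeze the matrix that predicts better, and rank the parents.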